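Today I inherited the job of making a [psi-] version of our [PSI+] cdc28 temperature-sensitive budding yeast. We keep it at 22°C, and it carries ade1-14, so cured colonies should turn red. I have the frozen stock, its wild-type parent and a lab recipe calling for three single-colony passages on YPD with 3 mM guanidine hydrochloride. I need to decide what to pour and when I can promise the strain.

That dose is nearly harmless at 30°C, but at 22°C even wild type may form no colonies, so stalling wouldn't mean my mutant needs Hsp104. No reliable cold dose is established. I'll spot serial dilutions of both strains on 0, 0.5, 1, 2 and 3 mM at the warmest temperature the mutant tolerates, because streaks can hide the inhibition. Wild type at 30°C will check the batch. I'll passage on the highest dose that consistently gives isolated colonies, then confirm curing on drug-free plates against untreated cells. The delivery date waits for that pilot.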